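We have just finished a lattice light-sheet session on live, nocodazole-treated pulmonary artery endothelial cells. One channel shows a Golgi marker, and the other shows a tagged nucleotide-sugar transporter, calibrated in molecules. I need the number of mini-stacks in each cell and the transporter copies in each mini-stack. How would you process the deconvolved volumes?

Most people would count spots and average their brightness. However, perhaps half of those spots are stable doublets, leaving counts a third low and copies about 1.5-fold high.

Instead, measure each intact marker object's long axis, L, and score it as max(1, round(L/l)) stacks, starting with l = 0.6 μm. Add the scores for your cell's count, then divide those objects' total transporter copies by it.

Doublets are not reported consistently across labs, so check for them, and calibrate l, by electron microscopy on a parallel coverslip. State your own doublet fraction.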